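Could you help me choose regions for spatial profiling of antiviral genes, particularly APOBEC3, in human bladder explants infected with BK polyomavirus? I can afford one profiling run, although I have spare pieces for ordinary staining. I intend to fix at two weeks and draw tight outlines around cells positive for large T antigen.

A spatial profile records only the cells you outline, on the day you fix. In BK-infected ureter cultures, APOBEC3 staining is almost absent at day 14 despite abundant viral protein. It is widespread by day 21, mainly in antigen-negative neighbours of extruding cells, which may reflect local interferon release after damage. Bladder need not keep that schedule, so first stain spare infected and mock pieces at days 14 and 21, continuing until damage appears. Profile the stage with clear induction, outlining infected cells and their antigen-negative neighbours separately.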